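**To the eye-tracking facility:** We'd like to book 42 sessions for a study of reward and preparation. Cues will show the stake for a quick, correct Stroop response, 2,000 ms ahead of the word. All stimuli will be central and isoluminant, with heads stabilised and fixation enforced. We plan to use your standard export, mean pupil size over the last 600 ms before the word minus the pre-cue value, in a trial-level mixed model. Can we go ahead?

**Reply:** Gaze angle often distorts pupil measurements, but enforced central fixation takes care of that. I'd look instead at the subtraction, which spans a long stretch to catch something confined to its end. A difference of that kind collects unrelated fluctuations throughout, and collects signal only briefly, especially if the response is delayed.

In your trials, drift and the cue response probably supply the fluctuations, while effort seems to arrive so near the word that the pupil has scarcely reflected it. Our export could leave you with 42 sessions and no apparent effect of stake, despite a real one.

Keep the booking, but request the cleaned samples so that you can model how quickly the pupil dilates, which is more sensitive to this preparation. For each trial, calculate the least-squares slope from about 700 ms before the word to 300 ms after. No baseline subtraction is needed, as it cannot change a slope. This window has had little testing, and only on averages, so anchor its start to the final rise with stakes pooled. Check the reliability of the single-trial slopes, and then enter them as your model's main outcome.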